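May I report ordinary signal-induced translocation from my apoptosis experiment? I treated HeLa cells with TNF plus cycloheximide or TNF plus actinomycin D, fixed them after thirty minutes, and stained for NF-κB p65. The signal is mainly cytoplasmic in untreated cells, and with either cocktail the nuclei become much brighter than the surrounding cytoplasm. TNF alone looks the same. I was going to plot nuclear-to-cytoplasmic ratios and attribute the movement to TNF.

Yes, go ahead. Death stimuli complicate localization when a nuclear protein spreads outward, because nonspecific escape can mimic regulated release. That situation calls for imaging a related nuclear protein under each stimulus. Your p65 travels inward and becomes more concentrated in the nucleus than outside it, whereas a failing barrier would tend to even out the signal. This is the familiar early response to TNF. Subtract background, divide mean nuclear by mean cytoplasmic intensity for each cell, and compare treated with untreated samples across independent experiments.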